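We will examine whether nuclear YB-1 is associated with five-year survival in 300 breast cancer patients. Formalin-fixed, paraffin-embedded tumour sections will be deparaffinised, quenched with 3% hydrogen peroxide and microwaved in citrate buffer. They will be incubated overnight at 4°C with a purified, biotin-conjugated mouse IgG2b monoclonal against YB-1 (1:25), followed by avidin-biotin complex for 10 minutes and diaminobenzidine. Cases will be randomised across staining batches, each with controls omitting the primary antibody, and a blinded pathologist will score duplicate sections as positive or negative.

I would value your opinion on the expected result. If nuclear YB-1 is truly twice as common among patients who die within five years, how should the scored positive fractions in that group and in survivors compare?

The scored fractions depend on how many true positives are detected and how many negatives are miscalled. Biotin attached near the antibody's binding site could reduce detection, but routine conjugation usually preserves binding, and overnight incubation at 1:25 favours adequate labelling. A partial loss would also affect both groups alike. For example, true frequencies of 40% and 20%, detected with 80% sensitivity, become 32% and 16%, preserving the ratio. Complete failure would be obvious because the usual cytoplasmic YB-1 staining would disappear.

False positives matter more, since they pull the ratio towards one. Heat retrieval can expose endogenous biotin, which the avidin complex binds and peroxide does not block. However, this staining is mainly granular and cytoplasmic, and would show in the controls lacking primary antibody. A pathologist scoring nuclei specifically should seldom mistake it, or cytoplasmic YB-1, for nuclear signal. Even a 5% false-positive rate would only change the example to 35% and 20%.

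The scored nuclear-positive fraction should therefore be about twice as high in patients who die within five years as in survivors. Both absolute fractions may be somewhat low, and occasional miscalls may bring the ratio slightly below two, but the protocol should recover the association.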